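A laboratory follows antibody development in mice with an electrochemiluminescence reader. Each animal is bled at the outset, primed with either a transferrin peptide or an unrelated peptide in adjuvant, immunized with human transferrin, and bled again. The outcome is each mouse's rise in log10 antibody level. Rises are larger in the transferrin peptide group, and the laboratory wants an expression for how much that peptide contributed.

Let A be the mean rise after adjuvant alone followed by protein. The test peptide adds an effect t, and the unrelated peptide adds u, giving observed means T = A + t and C = A + u.

Subtraction yields T − C = t − u, which equals t only if u is zero. Yet an unrelated peptide can make u about −0.5, a threefold drop, without homology or any detectable response after priming. Baseline bleeds cannot remove u, because it arises afterward.

Thus t = 0.5 with u = 0 is indistinguishable from t = 0 with u = −0.5. Two means cannot determine three unknowns, so A must be measured in a repeat with a concurrent adjuvant-only group. Then t = T − A and u = C − A.

Estimate all three contrasts by ANOVA with Tukey intervals, taking 10^difference for fold changes. Enhancement requires T above both A and C. A low C with T near A indicates control suppression, and wide intervals decide neither. Evidence for negative u is sparse, so measure it instead of assuming a value.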